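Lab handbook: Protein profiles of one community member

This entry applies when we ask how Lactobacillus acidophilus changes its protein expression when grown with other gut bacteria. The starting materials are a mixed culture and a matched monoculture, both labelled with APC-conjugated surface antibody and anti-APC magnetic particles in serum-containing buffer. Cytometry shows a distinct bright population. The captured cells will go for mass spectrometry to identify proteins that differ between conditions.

1. Digest the bead-bound cells before the column, using about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C, once the inhibitory serum is thoroughly washed out. Otherwise, adhering species can accompany even specifically labelled cells, and peptides they share with the target may look like increased expression. Digestion can shed these cells without abolishing the label or capture.
2. Treat the monoculture identically. Trypsin probably trims surface proteins, so an untreated reference could create false differences. Its effect on proteomics is unmeasured, and an extra undigested monoculture aliquot will help reveal sensitive proteins.
3. Load each sample on a conditioned column in the magnet, wash three times, and elute outside the field. This clears the released bacteria.
4. Compare a pilot preparation with and without enzyme by cytometry, including the flow-throughs. Antigens may differ in sensitivity, and poorer recovery calls for a shorter incubation.
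5. Culture and sequence a little eluate, because mixed clumps pass as single fluorescent events.
6. Rinse in protein-free buffer before lysis to keep added proteins out of the spectra.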